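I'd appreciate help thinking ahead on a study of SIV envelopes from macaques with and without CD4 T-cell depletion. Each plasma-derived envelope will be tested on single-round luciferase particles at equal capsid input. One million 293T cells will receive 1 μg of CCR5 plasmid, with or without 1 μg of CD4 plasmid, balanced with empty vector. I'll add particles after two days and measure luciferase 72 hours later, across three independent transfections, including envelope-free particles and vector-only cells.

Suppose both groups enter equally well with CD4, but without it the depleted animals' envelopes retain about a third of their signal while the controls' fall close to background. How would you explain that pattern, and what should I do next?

That pattern would mean that envelopes from the depleted animals are less dependent on CD4 for entry. They probably adopt the open, coreceptor-binding conformation more readily, so they can engage CCR5 without CD4 triggering it first. Scarcity of CD4 T cells could favour such variants by rewarding entry into cells with little CD4, such as macrophages. Weaker antibody pressure could also contribute, since open envelopes tend to be easier to neutralise.

Equal entry with CD4, provided the readings are in the linear range, argues against the depleted animals' particles simply being more infectious. Transfected 293T cells do carry much more CCR5 than natural targets, which can make entry without CD4 easier. However, both groups meet the same cells, and the control envelopes fall close to background, so abundant CCR5 alone cannot explain the difference. The figure of one third belongs to this assay, while the contrast between groups reflects the envelopes.

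Next, confirm the route by blocking entry into CCR5-only cells with maraviroc, and check that vector-only cells remain at background. Calculate each envelope's background-subtracted ratio of entry without and with CD4, then compare groups using the animal as the unit of replication, because envelopes from one macaque are related.

Then ask what the phenotype meant in the animals. Test the same single-round particles on primary rhesus macrophages, with and without a CD4-blocking antibody, and compare their sensitivity to soluble CD4 and to plasma from both groups. Greater neutralisation sensitivity would support a more open envelope. Finally, use any stored plasma to establish whether the trait appeared after depletion, and any stored tissue to see whether infection shifted towards macrophages.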